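**Borrowed test strengths**

Anyone labelling mouse neurons might expect one vector recipe to serve the whole brain. However, the dilute activator that lights hippocampal cells can leave cerebellar Purkinje cells dark despite infection, probably because the amount needed to trigger labelling varies with cell type.

Similarly, a dye that stalls chitin-rich yeast identifies strong recovery of wall chitin, yet at a moderate dose on rich medium can overlook partial recovery. More dye risks stalling cells that have recovered none.

Both tests report a weaker response as no response.

**Worked case**

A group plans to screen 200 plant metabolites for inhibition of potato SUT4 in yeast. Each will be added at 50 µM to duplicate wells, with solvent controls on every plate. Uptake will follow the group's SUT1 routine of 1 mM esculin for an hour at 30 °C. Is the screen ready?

The esculin concentration is the borrowed recipe, and low-affinity SUT4 is the Purkinje cell or partly recovered yeast. Probably too few transporters will be occupied to give a signal, so true inhibitors would appear to do nothing.

At 1 mM, working SUT4 may read no higher than empty vector. Because laboratories disagree, the screen needs a pilot comparing 1 mM with 8 mM at pH 5, with empty vector at both. Raising the dose is appropriate here, provided that specificity is shown. Screening should begin only when SUT4 reproducibly exceeds background and 20 mM sucrose suppresses uptake more than glucose or sorbitol does.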